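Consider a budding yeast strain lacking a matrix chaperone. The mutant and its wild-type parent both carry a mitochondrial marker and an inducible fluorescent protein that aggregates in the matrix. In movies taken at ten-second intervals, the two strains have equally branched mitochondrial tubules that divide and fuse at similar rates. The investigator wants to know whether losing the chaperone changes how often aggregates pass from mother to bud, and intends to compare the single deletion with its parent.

Before comparing strains, ask whether the deletion reshapes the compartment holding the aggregates. This matters when DNM1 is deleted, because fusion continues without fission and builds nets. Nets concentrate aggregates and can conceal a retention defect, so fission is tested in the tubular dnm1Δ fzo1Δ strain. The chaperone mutant, however, has ordinary tubules with ordinary dynamics. Comparing it directly with its parent is the right design.

1. Grow both strains under the same conditions and induce the reporter for about 90 minutes. This produces several aggregates per cell, whereas continuous expression tends to leave only one or two, too few to reveal clustering.
2. Follow individual cells for at least 90 minutes more. Record the number of aggregates and their mean distance from their centroid. A decline in both indicates that they are gathering together.
3. Score roughly 150 to 300 budding cells per strain, drawn from independent cultures. Divide the number of buds that receive any aggregate by the number of buds scored.
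4. Report the difference between strains with a confidence interval.
5. Repeat the comparison among mothers with equal starting aggregate counts. A chaperone mutant may form more aggregates, and each offers another chance of reaching the bud.

If the mutant passes on aggregates more often even at matched counts, the deletion impairs retention, and the time courses will show whether slower clustering accompanies the defect. If the difference disappears on matching, the starting number of aggregates is the likelier explanation. In either case, the conclusion applies to the reporter and strain background tested, and a second matrix reporter would help show how general it is. No additional deletion is needed to control mitochondrial shape.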